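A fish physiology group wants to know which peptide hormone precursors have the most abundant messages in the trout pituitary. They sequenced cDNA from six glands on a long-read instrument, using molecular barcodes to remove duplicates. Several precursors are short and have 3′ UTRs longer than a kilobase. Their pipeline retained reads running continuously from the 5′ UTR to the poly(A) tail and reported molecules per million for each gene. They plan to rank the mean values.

A hasty ranking can promote a barely made peptide when fragments pile up in its gene's long 3′ UTR. The reason is that total count equals reads containing coding sequence plus reads containing only UTR. When the second term dominates, the total can misrepresent coding RNA, and coding depth is the better measure.

Here, every retained read spans the entire coding sequence. The second term is therefore zero, however long the UTR. The group should rank mean molecules per million as planned, which directly addresses their question about messages.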